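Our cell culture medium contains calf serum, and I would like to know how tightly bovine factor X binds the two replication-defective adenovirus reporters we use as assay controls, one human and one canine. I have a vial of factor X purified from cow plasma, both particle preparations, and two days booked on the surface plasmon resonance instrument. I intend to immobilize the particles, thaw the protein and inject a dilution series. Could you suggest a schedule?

Start a day early, because the protein needs treatment. Factor X from plasma can carry traces of the active protease factor Xa, which disturbs measurements on certain adenovirus types. One reporter could be affected while the other behaves perfectly, even with the same vial.

On the preparation day, thaw the factor X, add the irreversible inhibitor GGACK to 125 µM, and leave it on ice for 30 minutes. Dialyze protein and particles separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4.

Next morning, remeasure the protein concentration and confirm inactivation with a chromogenic Xa substrate. Add 0.1% BSA and 0.05% polysorbate 20 to fresh buffer and run a pilot. On the final day, inject at least four concentrations bracketing each KD, duplicating one. Both reporters must receive treated protein.

This precaution rests on practical observation, and I cannot say whether either reporter is susceptible. To find out, compare inhibited and mock-treated protein on fresh surfaces. Your constants will apply to bovine factor X only.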